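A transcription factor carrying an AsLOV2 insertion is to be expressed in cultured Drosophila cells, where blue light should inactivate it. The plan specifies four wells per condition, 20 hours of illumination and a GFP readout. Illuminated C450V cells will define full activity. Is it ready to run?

The reference depends on one blocked step eliminating a whole response. Blocks are often incomplete, and sensitive assays exaggerate what gets through. Bacteria deprived of an enzyme supplying a surface sugar can remain almost normally responsive to a protein that needs that sugar, possibly because enough persists.

Here, residual switching would lower "full activity" and make the real switch look weak. In human cells lit overnight, C450V can still respond about twentyfold, against about 150-fold for wild type. Reports are mixed, so fly cells need their own check.

Add Q513L, the better first choice for a dark-state control. Pilot both mutants, the parent and the factor without AsLOV2 for 20 hours, lit and unlit. After subtracting autofluorescence, accept only a mutant whose dark/light ratio is near one and whose output resembles the unlit parent's.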